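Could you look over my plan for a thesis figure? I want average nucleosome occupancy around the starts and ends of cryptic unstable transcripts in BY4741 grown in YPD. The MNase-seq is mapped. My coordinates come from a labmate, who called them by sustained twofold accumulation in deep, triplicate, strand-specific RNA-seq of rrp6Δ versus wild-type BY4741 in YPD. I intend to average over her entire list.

Go ahead with the entire list. An inherited catalogue needs retesting when it comes from a less sensitive assay or different conditions, because entries that are not stabilised in rrp6Δ can add features that true members lack. Your labmate selected these entries for that very response, using deep, replicated sequencing in your strain and medium, so membership is already established.

Average occupancy in unscaled 500 bp windows centred on starts and on ends, with coding genes and stable noncoding transcripts alongside. Called ends are approximate, so describe any flat 3′ curve as lacking a well-defined depleted region.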